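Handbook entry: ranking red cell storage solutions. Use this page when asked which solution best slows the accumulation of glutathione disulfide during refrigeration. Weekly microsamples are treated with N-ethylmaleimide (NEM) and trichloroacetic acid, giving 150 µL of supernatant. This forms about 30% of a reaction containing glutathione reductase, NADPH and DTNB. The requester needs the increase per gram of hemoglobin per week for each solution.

1. Choose 1-octanol to strip out NEM, which would otherwise inhibit the reductase. Octanol spares about 95% of the rate. Traditional dichloromethane loses about half, and chloroform and ethyl acetate lose more. Against untreated standards, a halved rate also halves the apparent weekly increase.
2. Add 750 µL, shake for two minutes, spin briefly and remove the top phase. Perform three rounds, because each clears only about 80% of the NEM. Skip evaporation, since very little octanol enters the water.
3. Neutralize with 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base, because the enzyme needs a near-neutral pH.
4. Treat standards exactly like samples, as the acid also inhibits. This cannot substitute for step 1, because calibration does not lift weak early readings above background.
5. Read A412 at the same temperature every week, since drift could mimic accumulation. Verify spike recovery in each storage solution.
6. Subtract the blank slope, which reflects direct DTNB reduction, and divide by the calibration slope. Normalize to hemoglobin, regress on storage time, and compare the fitted increases.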